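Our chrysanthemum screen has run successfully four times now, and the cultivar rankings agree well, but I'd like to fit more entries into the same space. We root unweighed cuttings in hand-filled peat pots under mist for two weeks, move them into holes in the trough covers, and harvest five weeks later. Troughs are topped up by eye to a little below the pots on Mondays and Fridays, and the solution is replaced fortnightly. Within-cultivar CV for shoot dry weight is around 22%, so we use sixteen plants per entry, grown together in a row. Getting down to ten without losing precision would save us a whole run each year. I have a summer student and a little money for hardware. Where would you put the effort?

I'd put the effort into uniform starting plants and pot moisture. Ten plants will match your present precision if the CV falls to about 17%, which means removing nearly 40% of the variance.

Have the student weigh cuttings, keep a narrow band within each cultivar, and fill pots with a fixed weight of evenly moistened peat. Root about 30% extra and discard the extremes. Record height and leaf number at transfer, and try these and cutting weight as covariates within cultivar.

Spend the hardware money on levelling the troughs and fitting float valves fed from a header tank. A marked fill line checked daily is the cheaper alternative. Even with a steady gap, chrysanthemum roots can cling together and wick enough solution to waterlog some pots, while others dry before their roots cross. This may add to your CV, so have the student inspect roots in place (lifting creates bundles) and compare pot moisture and shoot weight with and without bundles. If they differ, try watering pots until roots cross, then widening the gap.

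I'd also split each entry into five randomised blocks of two plants. A single row confounds cultivar with position, and blocking costs only labels, though very different heights may need grouping to limit shading.

Start by plotting your old residuals against position: gradients implicate the troughs or lighting, while random scatter points towards cuttings, pots or root wicking. Then run the improved method once with sixteen plants and resample sets of ten. If the standard errors match your old ones, switch. If the CV only reaches 19%, twelve plants will do and still fit a third more entries.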